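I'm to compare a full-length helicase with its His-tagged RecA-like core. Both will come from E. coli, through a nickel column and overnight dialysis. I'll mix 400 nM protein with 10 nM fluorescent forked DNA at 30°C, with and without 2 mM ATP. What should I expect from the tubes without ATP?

Nothing, I'd like to say. But I'm withholding an ingredient while adding material from a source rich in it, and an omission only counts if nothing else makes up the difference. Bacteria given no iron carrier can grow well because a protein digest in their medium delivers iron anyway, so an added carrier looks useless.

My possible supplier is the enzyme. At one nucleotide per subunit, I'd have forty per DNA molecule. The blank could read high, and I'd underrate the need for ATP.

A truncated core can apparently keep enough nucleotide through affinity purification and overnight dialysis to unwind DNA, even when the full-length protein doesn't. So I expect a quiet full-length blank, but can't promise one for the core. I'll measure A260/A280 for both against dialysis buffer. About 0.6 is clean, and near 1 suggests nucleotide or nucleic acid. If the core is high, I'll dialyze until it levels off near 0.6, then retest with and without ATP before blaming a nuclease or passive melting.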